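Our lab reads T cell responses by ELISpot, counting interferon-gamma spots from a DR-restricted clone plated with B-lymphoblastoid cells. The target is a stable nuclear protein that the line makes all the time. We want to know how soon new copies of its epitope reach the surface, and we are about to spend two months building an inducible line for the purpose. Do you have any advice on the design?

Your present line should do, and induction could add days of protein accumulation to the answer. Class II epitopes can be acid-stripped from living cells. Give PBS-washed cells 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, then neutralise, wash and reculture. Fix samples immediately and at intervals over several days before plating. Divide stripped by unstripped spot counts, subtracting antigen-negative background from both and keeping counts below saturation. Few epitopes have been tested, so verify that your cells survive and that recognition starts near zero.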